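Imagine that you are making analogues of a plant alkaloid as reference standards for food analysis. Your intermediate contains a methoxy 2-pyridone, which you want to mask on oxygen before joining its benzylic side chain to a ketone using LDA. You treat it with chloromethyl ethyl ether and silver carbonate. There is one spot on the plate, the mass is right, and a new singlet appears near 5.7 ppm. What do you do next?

You run a carbon spectrum, because you have probably protected nitrogen. The silver rule can reverse with this reagent, and your observations fit either isomer. Look for the acetal carbon near 91 ppm for oxygen, or at 71–78 ppm for nitrogen. If it is nitrogen, repeat the protection with diisopropylethylamine in DMF, without silver, since less polar solvents also favour the wrong site. Otherwise, you may see a beautiful purple anion and obtain no adduct. Few substrates support this advice, so verify the isomer and trial the addition for each new ring.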